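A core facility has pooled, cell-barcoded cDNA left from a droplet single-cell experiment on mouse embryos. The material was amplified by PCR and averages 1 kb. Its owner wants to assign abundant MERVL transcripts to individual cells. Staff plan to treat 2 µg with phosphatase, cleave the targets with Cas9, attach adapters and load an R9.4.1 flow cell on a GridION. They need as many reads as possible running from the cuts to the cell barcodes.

**1. Will phosphatase keep the untargeted molecules out of the ligation?**

It will not. Ends in picomoles are roughly 3 × µg ÷ kb, so this pool contains 6 pmol, and barcoding does nothing to remove their 3′ hydroxyls. The probable outcome is half-ligated adapters that survive purification. More than half the usable pores may hold adapter, while fewer than a tenth read DNA.

**2. Which addition matters most?**

Staff should terminate the existing ends before anything else. They should combine the pool with terminal transferase (20 U), ddGTP (0.1 mM) and CoCl₂ (0.25 mM) in 50 µL of transferase buffer. Two hours at 37 °C are followed by 20 minutes at 75 °C and bead purification. The added nucleotide lacks a 3′ hydroxyl, so after dephosphorylation, ligation is largely confined to fresh Cas9 cuts. Near-absence of adapter early in the run confirms success, which is worth verifying because evidence beyond human repeats is lacking.

**3. Why might reads still miss the barcodes?**

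Cas9 remains on one side of its cut, hiding an end that may lead toward the barcode. Digesting it with thermolabile protease, then inactivating the protease before tailing, opens both directions and gives about four times the data.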